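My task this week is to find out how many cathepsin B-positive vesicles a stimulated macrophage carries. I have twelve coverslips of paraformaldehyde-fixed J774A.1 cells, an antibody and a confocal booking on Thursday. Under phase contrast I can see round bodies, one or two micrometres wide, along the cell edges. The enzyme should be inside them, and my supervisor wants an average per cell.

I need to let antibody in without dislodging those bodies. Our usual 0.1% Triton X-100 is out, since even 0.004% with 0.01% SDS can detach them. I will use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, wash once gently, and keep everything afterwards detergent-free. I could still lose around half, so my average will be a minimum. This recipe has only narrow support, so I will compare transmitted-light counts before and after staining and check the signal against no-detergent and isotype controls.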